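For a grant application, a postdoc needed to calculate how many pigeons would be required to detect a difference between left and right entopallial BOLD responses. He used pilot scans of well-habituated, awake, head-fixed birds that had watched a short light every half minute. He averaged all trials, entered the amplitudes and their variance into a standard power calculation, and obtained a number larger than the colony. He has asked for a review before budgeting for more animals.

Pigeons that are used to the scanner close their eyes and nod off when nothing in a trial matters to them. These pilot averages therefore probably mix waking and sleeping responses. That would lower the amplitude and could add variance, both of which inflate the required sample. No established correction factor exists, and pruning trials may leave too little data.

Repeat the pilot with motivated birds. Obtain approval to take water away the evening before and return it after the session. Pump roughly 0.2 ml to the beak for 1 s of each 2 s light, whatever the bird does. Sipping hardly displaces a head secured by a pedestal with the lower jaw free.

Reward activity is no reason to forgo this. Keep a piezoelectric record of jaw movements, define each entopallium from run one, and measure amplitudes only in later runs. Then redo the power calculation and use the same procedure in the funded work. Describe any asymmetry as a response to rewarded light, unless light-only and water-only probes with eye monitoring show it to be visual.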